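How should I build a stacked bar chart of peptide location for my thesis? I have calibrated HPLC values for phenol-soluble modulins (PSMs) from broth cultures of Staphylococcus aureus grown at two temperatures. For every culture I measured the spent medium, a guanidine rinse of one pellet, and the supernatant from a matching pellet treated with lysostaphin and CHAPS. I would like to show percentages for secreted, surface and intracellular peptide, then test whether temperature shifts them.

Plot only the medium and the intact-cell rinse, and leave the lysate out of both the bars and the denominator. Your intracellular segment would have to be lysate minus rinse, which assumes that the lysate contains everything associated with the cells. However, that preparation tends to recover less PSM than the rinse alone. The difference can be negative, and even a positive value does not measure the inside. The peptides may bind released proteins or lipids and be removed during clearing, although this has not been demonstrated.

Divide each measured mass by its injected culture equivalent, which is culture volume × fraction carried forward × fraction injected. Then calculate surface percentage = 100 × rinse / (rinse + medium) for each peptide in each independent culture, and compare those percentages between temperatures. Roughly 10–20% is typical. Label the axis "percentage of PSM recovered from medium and surface", and state that intracellular peptide was not determined.

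Support for the lysis loss is limited, and its size may vary by strain. You can check yours by spiking intact and lysed portions before centrifugation and calculating (spiked − unspiked) / amount added.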